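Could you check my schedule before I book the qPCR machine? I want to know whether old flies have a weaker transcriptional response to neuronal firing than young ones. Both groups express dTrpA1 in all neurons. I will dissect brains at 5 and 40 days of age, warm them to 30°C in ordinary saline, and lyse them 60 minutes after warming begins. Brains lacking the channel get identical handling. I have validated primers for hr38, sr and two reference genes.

Keep your 60-minute harvest. An hour is too short when dissected fly brains are depolarized with high KCl, because activity genes rise slowly under that treatment and need about 90 minutes. Your brains are fired through dTrpA1, and thermogenetic firing induces hr38 and sr well within the hour. Dissection alone does not produce the lag, so working in a dish is no reason to wait longer. Book the machine, use hr38 as your main marker, and compare each age group with its own warmed controls lacking the channel.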